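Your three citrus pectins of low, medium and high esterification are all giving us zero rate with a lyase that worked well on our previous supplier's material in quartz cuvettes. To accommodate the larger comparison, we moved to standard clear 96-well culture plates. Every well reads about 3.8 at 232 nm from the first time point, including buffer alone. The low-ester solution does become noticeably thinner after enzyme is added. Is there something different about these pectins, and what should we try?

The plates are almost certainly the problem. Standard culture plates are polystyrene, which blocks light at 232 nm, so even buffer reads at the instrument's ceiling and any rate is hidden. The thinning suggests your enzyme is cutting the low-ester pectin, and nothing so far points to a fault in the material.

1. Read your buffer in quartz against water. A low reading confirms the plate is responsible. If it is also high, replace the absorbing buffer component.
2. Run one reaction in quartz with the low-ester pectin, alongside your previous material if any remains.
3. Switch to UV-transparent plates specified down to 230 nm, or a quartz plate, and read without a lid or seal. Start with 200 µL per well and 1 mg/mL pectin, with an enzyme-free blank for each pectin, aiming for a starting absorbance below 1.

That volume gives a path of roughly 0.6 cm, so expect slopes around 60% of those in a 1 cm cuvette. The three pectins will probably differ too, since pectate lyases generally favour low esterification and pectin lyases high. Chain length and substrate concentration can also change the ranking, so compare sizes and try several concentrations before reporting a preference.

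If you need results before new plates arrive, heat timed samples with DNS reducing sugar reagent in tubes, then read them at 540 nm in your existing plates.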